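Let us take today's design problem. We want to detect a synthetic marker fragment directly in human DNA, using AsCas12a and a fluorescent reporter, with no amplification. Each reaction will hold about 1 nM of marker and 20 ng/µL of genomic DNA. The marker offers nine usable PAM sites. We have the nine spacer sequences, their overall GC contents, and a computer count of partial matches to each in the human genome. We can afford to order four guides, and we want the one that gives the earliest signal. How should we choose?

Many of you will sort by the genome count, and there is a reason to. The enzyme pauses at decoys, which are sites with both a PAM and a matching seed. But time lost depends on how many stops it makes and on how long each lasts. Even with equally frequent decoys, one guide may take about one and a half times as long as it does in buffer, while another takes several times as long. And in an AT-rich genome, the lowest counts tend to belong to GC-rich seeds, which can be more inhibited.

So start with the seed. Write down the first eight spacer bases next to the PAM, as they read in the guide RNA. Calculate three fractions: A plus G over eight, G plus C over eight, and U over eight. Overall spacer GC hides all this.

Now rank. Put seeds with roughly five or more purines first, and among those prefer low GC. That low GC should come from adenine, because pyrimidine-rich seeds, especially uracil-rich ones, tend to be slowed most. Only then consult your counts, chiefly to catch seeds that match abundant repeats.

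Why should composition matter? Perhaps GC-rich partial hybrids last longer, purines speed entry into the true target, and uracils wobble-pair with decoys. None of that is proven. The rule itself rests on few guides in synthetic random DNA, and it has exceptions, so it gives us a shortlist and cannot predict rates in human DNA.

We therefore test our four. Run each in triplicate, with and without 20 ng/µL of human DNA. Subtract the matching no-target controls and find the time to half of the plateau. Divide the half-time with background by the half-time without it. That ratio, r, tells you how robust the guide is. We asked for the earliest signal, though, so we keep the guide with the shortest half-time with background.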